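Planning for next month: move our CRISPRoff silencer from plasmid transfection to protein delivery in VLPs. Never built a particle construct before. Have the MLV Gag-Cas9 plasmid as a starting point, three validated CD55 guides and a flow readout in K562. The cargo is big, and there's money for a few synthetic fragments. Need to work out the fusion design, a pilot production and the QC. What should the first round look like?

I'll build one main fusion on the v4 eVLP layout plus two variants, and judge them by durable CD55 silencing. I should check Addgene for CRISPRoff particle plasmids (the RENDER system) before ordering anything.

1. The main design is MLV Gag, three nuclear export signals, the MLV protease site, then DNMT3A-3L, dCas9 and KRAB, with nuclear localization signals on the released cargo. I'll keep the existing linkers and drop any BFP. One variant swaps in ZIM3 KRAB, or KOX1 if ours is already ZIM3. The other gives the fusion's Gag human-optimized codons, if ours is still native. Gag and cargo are translated as one protein, so viral codons can limit supply even when the backbone works with Cas9. Recoding may not help CRISPRoff, so I'll make both versions in parallel.

2. I'll amplify the silencer from our plasmid and replace the whole active Cas9, saving synthesis for the export and cleavage junction, the alternative KRAB and the recoded Gag. All builds get whole-plasmid sequencing. I also need unmodified MLV Gag-Pol, VSV-G and a U6 guide plasmid.

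3. The pilot is two 10 cm dishes of 293T per condition, each with about 1.1 µg fusion, 3.4 µg Gag-Pol, 0.4 µg VSV-G and 4.4 µg of my best guide. Controls are a nontargeting guide and Gag-Cas9 with a coding CD55 guide, since promoter guides may not knock it out. I'll harvest at 48 hours, filter, concentrate 100-fold through 20% sucrose (100,000 g, two hours) and freeze single-use aliquots.

4. QC is a p30 ELISA and a Cas9 western on producer cells and particles, looking for released cargo around 250 kDa versus uncleaved or degraded fusion. I'll compare builds by cargo per p30 and by silencing at matched p30.

5. I'll treat 20,000 K562 cells per well with 0.3 to 30 µl and read CD55 and viability on days 4, 7, 14 and 21, beside plasmid transfection. The late readings matter most, because KRAB alone silences transiently.

Low p30 would mean reducing the fusion's share, while good p30 with little cargo means checking fusion expression and raising its share. If the Cas9 control also fails, I'll look at production and entry, and try spinfection. If silencing fades, I'll pool the three guides and dose twice. Should size prove limiting, mRNA electroporation is my transient fallback.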